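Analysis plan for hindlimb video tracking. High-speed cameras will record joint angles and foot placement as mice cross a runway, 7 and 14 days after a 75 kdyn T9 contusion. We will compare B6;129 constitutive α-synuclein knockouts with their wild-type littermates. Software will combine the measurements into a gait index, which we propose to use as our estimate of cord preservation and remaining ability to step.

Gait records show what an animal does, which can differ from what its cord retains. After this injury, these knockouts step worse than controls on the Basso Mouse Scale (BMS) despite having more axons just above the lesion centre. A gait index could likewise make better-preserved cords look worse.

We will therefore estimate preservation from axon counts, and unaided function from blind, drug-free video and BMS on both days. If knockouts trail their littermates, both genotypes will receive the dopamine D1/D5 agonist SKF-81297, 1 mg/kg intraperitoneally. At 15 minutes we will rescore blind, record sole stepping (BMS of at least 4), and then film. Movement time with and without drug will check for general stimulation. Gains will be reported as unused capacity, without assigning a cause.

A reviewer may ask, "Can you count on the drug showing up in your tracking data?" No. It briefly raises BMS in this line, but that doesn't guarantee a change in our index. We will judge the challenge by BMS and treat the video response as exploratory.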